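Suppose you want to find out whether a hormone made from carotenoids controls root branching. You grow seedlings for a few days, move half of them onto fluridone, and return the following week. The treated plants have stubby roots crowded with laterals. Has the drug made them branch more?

Some of you will say that shorter roots merely look crowded. But the root that existed at transfer really gains laterals, probably from a passing surge of auxin. The root built afterwards makes far fewer. Add those together and you may see nothing. Examine just the fresh growth and you see only inhibition.

So dot the plate at each tip when you move the plants, and take pictures every day. Around day three or four, count and measure above and below the dot, comparing each stretch with its solvent equivalent. Your question has two answers.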